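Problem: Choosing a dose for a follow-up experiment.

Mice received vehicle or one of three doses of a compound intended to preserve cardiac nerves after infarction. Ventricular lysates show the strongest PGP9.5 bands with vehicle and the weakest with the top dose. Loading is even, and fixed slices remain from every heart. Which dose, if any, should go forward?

Ranking doses by these bands could eliminate one that works. Cardiomyocytes appear to make most of the PGP9.5 (UCHL1) even in healthy mouse ventricle, and infarction raises their output. A weaker band might simply reflect less injured muscle.

Co-stain matched regions of the slices for PGP9.5, troponin T and tyrosine hydroxylase. Threshold against myocyte staining, keep only fibers outside myocytes, and divide their area by myocardial area. Average per heart and normalize to vehicle. Choose the dose from those densities, provided tyrosine hydroxylase agrees and myocyte size does not explain the differences.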